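When does a correction manufacture a discovery? Geneticists look for skipped pieces of a gene's message by comparing each piece with the whole. Some software overstates changes in the whole, probably by favouring the brightest signals, so pieces appear to go missing as genes become more active. Any benchmark that moves out of step with its subject can play this trick.

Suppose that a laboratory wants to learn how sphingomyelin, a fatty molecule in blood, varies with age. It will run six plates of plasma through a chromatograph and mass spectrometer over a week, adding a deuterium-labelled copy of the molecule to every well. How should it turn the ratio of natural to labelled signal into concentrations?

Here too a benchmark must keep pace, or the mismatch will become a finding. The labelled copy serves as the whole gene did. If the ratio for a given concentration creeps up 20%, Friday's donors will seem to have 20% more than Monday's, blurring or mimicking an age trend.

Surprisingly, such drift does happen with this family of lipids, even against a near-identical copy, and nobody knows why. The laboratory should include a full series of known concentrations on every plate and read each sample against the nearest acceptable series. It should also shuffle ages across the week and scatter about six portions of one plasma pool through each plate, checking that they give a steady answer throughout.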